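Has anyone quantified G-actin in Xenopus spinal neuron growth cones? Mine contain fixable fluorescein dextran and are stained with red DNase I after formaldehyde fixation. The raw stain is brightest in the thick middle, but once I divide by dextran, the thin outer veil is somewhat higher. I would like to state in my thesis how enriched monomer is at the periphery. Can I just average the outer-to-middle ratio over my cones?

**Best answer:** You need one more set of coverslips, permeabilized while alive, to show how much staining in each region isn't soluble actin. DNase I sticks to pointed ends and mitochondria too, and preblocking it with G-actin won't tell ends from monomers.

You might expect the filament-rich veil to suffer most. However, mitochondria in the middle take up probe and keep dextran out, so your number may well be too small. That expectation rests on sparse Aplysia evidence, so test it as follows.

1. Set up paired groups of a dozen or so cones per condition, and repeat in several cultures.
2. Fix one dextran-loaded group in formaldehyde, permeabilizing afterward.
3. Put the other, still living, into 1% Triton X-100 with 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and phalloidin and taxol at 10 µM each. Match your frog medium's osmolarity, adjusting salts and sucrose. After 3–5 minutes, rinse once and fix.
4. Use 5 µg/mL DNase I on both, keep acquisition settings constant, and subtract background.
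5. For fixed-first cones, discard nearly dextran-free pixels and take R = DNase I/dextran, then E = R(veil)/R(middle).
6. For each region, take f = average extracted DNase I / average fixed-first DNase I. Skip dextran here, as the extracted cells have lost it.
7. Present E and f together. Greater f in the middle makes E probably conservative. Greater f in the veil means your enrichment might not be real.
8. Add R × (1 − f) as a soluble estimate, bootstrapping both groups. Label it unvalidated, since it assumes complete monomer washout with other sites intact.

Also photograph one fixed cell before and after permeabilization, because uneven dextran loss distorts E while even loss cancels. A gradient driven by turnover should flatten after six minutes of 500 nM jasplakinolide. In your thesis, claim only relative levels, since this measures neither molarity nor the polymerizable pool.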